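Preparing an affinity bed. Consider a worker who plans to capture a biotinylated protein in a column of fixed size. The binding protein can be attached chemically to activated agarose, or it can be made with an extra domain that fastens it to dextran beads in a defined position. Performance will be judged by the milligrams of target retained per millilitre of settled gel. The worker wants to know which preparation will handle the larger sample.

A resin's capacity reflects both how many ligands it carries and how well each performs:

Capacity (mg/ml) = ligand density (nmol/ml) × targets per ligand × target mass (kDa) ÷ 1,000.

Count a tetramer as one ligand, and rank candidates by the whole product. Judging by orientation alone ignores density, which can matter more.

Streptavidin mutein M18 illustrates this. Amine-coupled to Affi-Gel 15, it holds about 1 mg of heavily biotinylated albumin per ml. Its oriented fusion, M18-L-DBD, holds about 0.5 mg on saturated Sephadex G-100. If the chemical coupling is taken as complete, each anchored tetramer binds about 1.5 times as much albumin, but there are only a third as many. The low density may reflect bulky anchors or exclusion from the pores.

Other supports, ligands and targets can rank differently. Test a new combination by overloading a small bed alongside a ligand-free blank, subtracting unbound protein from the input and measuring what elutes.

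The fusion saves preparation time because it can be immobilized straight from crude extract. Where space is the constraint, couple 1 mg of M18 per ml of Affi-Gel 15, and begin with dense amine coupling in similar systems.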